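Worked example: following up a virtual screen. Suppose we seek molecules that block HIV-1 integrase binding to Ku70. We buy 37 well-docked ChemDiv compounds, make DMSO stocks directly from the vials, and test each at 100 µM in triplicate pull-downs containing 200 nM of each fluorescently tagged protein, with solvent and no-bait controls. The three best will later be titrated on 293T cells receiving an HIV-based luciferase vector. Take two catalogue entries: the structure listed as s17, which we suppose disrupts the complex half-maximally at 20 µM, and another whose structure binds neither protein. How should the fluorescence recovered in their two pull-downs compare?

A pull-down captures the bait protein on beads, and the partner survives washing only if it is bound. Partner fluorescence, corrected for the no-bait background and divided by recovered bait, therefore measures how much complex remains. At 100 µM, each compound is in 500-fold excess over either protein, so binding barely depletes it.

For a simple inhibition curve with a midpoint of 20 µM, the fraction of complex remaining is 1/(1 + 100/20), or about 17%. A compound that binds neither protein should leave the complex intact.

Since we use the vials as supplied, might an impurity or wrong label change this? Screening compounds are typically sold at around 90% purity or better. Having 90 µM of s17 instead of 100 µM would move the remaining complex only from about 17% to 18%. To erase the contrast, the s17 vial would have to contain mostly something else, or the other vial would need a contaminant active at a few micromolar. Such accidents happen, but they are exceptions, and nothing suggests one in these two vials. Here we are also predicting from a structure whose activity is given.

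The s17 pull-down should thus recover roughly one sixth as much corrected partner fluorescence as the solvent control, while the non-binder should recover about the same as that control. Bait fluorescence should be similar in both, leaving a roughly sixfold difference in the partner signal.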